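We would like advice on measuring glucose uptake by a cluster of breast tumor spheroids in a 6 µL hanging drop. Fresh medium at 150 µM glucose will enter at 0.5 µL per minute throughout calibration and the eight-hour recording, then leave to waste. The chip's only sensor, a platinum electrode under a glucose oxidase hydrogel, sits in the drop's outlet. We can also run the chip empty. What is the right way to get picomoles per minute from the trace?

Use the flow calibration and a mass balance across the drop. The trouble with this type of sensor comes when perfusion stops, because hydrogen peroxide from the enzyme can then linger in a tiny volume and be counted as extra glucose. Your pump runs at the calibration rate the whole time, so peroxide is carried off just as it is with the standards. There is also no upstream enzyme electrode to send peroxide to your sensor.

First, bring the empty chip to working temperature and humidity. Perfuse glucose-free medium and several standards bracketing 150 µM at 0.5 µL per minute, letting each reach a plateau. Fit a straight line to obtain the background I0 and slope S.

Second, record your experimental medium through the empty chip. Its outlet concentration, Cref, is your reference. Check the outflow Q by collecting it over a timed interval, and improve the humidification if it falls noticeably short of the inflow.

Third, load the spheroids and let the signal settle. One drop volume passes every 12 minutes, so allow about an hour. Watch for bubbles and changes in drop size, both of which disturb the reading.

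Fourth, convert current with Cout = (I − I0)/S and calculate steady uptake as Q·(Cref − Cout). At your flow, every 10 µM of difference corresponds to 5 pmol per minute. Average over stretches longer than the drop's exchange time, since it smooths out rapid changes.

Finally, remove the spheroids and repeat the standards. If sensitivity has slipped modestly, interpolate the slope across the recording, and if it has dropped badly, repeat with a fresh sensor.

Keep the pump running as planned and report the uptake from the directly calibrated outlet concentration.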